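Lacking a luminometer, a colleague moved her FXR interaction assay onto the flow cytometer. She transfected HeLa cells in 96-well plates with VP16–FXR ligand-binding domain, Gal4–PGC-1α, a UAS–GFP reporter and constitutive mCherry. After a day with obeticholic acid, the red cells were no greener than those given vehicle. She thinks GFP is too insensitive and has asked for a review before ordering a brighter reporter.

None of her four plasmids encodes RXR, the dimer partner of FXR. It looks dispensable because Gal4 holds the complex on DNA, but in HeLa cells its omission can hide PGC-1α recruitment even with a potent agonist. Ligand binding, dimerization and coactivator binding are coupled, and the cells may have too little RXR for so much FXR. That mechanism is unproven, but a weak interaction limits the signal whichever instrument reads it. She should try the following before changing reporters.

1. Add an RXRα expression plasmid carrying neither Gal4 nor VP16. Start near 5 ng per well, with 5 ng of each fusion, 50 ng of UAS reporter and her usual mCherry.
2. Run a series of RXR amounts that includes zero, making up the difference with empty vector. The starting dose comes from transactivation assays and may not suit this readout.
3. At 24 hours after transfection, give each mix vehicle, obeticholic acid or the weaker chenodeoxycholic acid. Both can be used at 10 μM without an added transporter.
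4. After another 24 hours, gate on live, single, mCherry-positive cells. Divide median GFP/mCherry with ligand by that with vehicle for the same mix. Examine the vehicle values too, since RXR may move them.
5. Keep the smallest RXR amount that gives a clear, repeatable response, and use it for every ligand and mutant.
6. Replace VP16–FXR with empty VP16 vector, leaving RXR in, to confirm that the fluorescence depends on FXR.
7. Repeat the pilot with a second coactivator, such as SRC1. If a mutant later loses signal, test its dimerization using Gal4–RXR with VP16–FXR.

Any response should be reported as recruitment in the presence of RXR, which may itself touch the coactivator. Support for this advice is narrow, so her own pilot must show whether RXR helps and by how much.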